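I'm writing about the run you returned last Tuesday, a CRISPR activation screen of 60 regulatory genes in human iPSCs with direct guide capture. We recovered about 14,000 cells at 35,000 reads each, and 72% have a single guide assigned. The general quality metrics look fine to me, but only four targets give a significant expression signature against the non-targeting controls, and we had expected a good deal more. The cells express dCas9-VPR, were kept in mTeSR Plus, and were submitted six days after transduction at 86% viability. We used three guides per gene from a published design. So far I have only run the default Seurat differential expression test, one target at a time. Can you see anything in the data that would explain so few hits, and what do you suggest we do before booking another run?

My best bet is weak activation, since dCas9-VPR often silences in iPSCs. The quickest check is whether each guide raises its own target relative to the non-targeting controls.

1. If few targets rise, suspect silencing. Stain for Cas9, then reselect or rederive the line.
2. If only some guides work, pooling them dilutes the signal. Reanalyze the working guides and replace the rest.
3. If targets rise with little downstream change, power may be limiting, at roughly 55 cells per guide. Try SCEPTRE, and aim for 300 to 500 cells per gene next time.
4. If strong activation still does nothing, mTeSR Plus may be holding cells pluripotent. Try a later harvest or permissive medium.

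Before rebooking, test two hits and four misses by qPCR. If activation stays poor, switch to inducible ORFs.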